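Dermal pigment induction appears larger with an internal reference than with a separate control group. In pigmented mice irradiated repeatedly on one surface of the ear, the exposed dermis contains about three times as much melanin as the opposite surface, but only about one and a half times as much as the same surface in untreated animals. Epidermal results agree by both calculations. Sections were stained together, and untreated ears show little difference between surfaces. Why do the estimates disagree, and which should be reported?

Your internal reference has probably changed too. Repeated UVB on one surface of a mouse ear can lower dermal melanin on the shaded surface, inflating the ratio. Your numbers imply a fall to about half the untreated level (1.5 divided by 3). The shaded epidermis tends to stay unchanged, which would explain why those estimates agree. This may vary with strain and dose, so compare the shaded surface directly between groups.

If you measured percent area, dermal thickening may have diluted the pigment, so remeasure as melanin per millimetre of ear and sum both surfaces. Values of 1.5 and 0.5 sum to the untreated total, which fits an altered distribution without proving that pigment crossed the cartilage. Melanocyte counts on both sides would show whether cell numbers changed too.

Report the 1.5-fold comparison with untreated animals as the effect on the exposed dermis, alongside the shaded-surface and total changes, each with its confidence interval. Claim a net dermal gain only if the total rises. The threefold figure should be labelled as asymmetry.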